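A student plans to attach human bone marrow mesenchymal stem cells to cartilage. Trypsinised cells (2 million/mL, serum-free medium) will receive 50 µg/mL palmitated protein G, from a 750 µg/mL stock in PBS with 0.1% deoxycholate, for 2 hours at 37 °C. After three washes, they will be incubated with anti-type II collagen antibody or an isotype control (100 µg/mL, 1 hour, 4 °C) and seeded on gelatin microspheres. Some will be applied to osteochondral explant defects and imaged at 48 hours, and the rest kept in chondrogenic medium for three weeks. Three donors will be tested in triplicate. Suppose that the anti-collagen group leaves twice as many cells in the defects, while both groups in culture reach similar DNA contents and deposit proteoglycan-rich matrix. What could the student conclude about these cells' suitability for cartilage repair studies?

If I follow one cell, it begins freshly trypsinised and then spends two warm hours without serum while palmitate inserts into its membrane. Could the accompanying deoxycholate injure it? The fifteenfold dilution leaves about 0.007%, or 0.16 mM, well below the millimolar concentrations at which micelles form. Some cells may be stressed or clump during the wait, but severe, lasting damage would be hard to square with the later matrix production.

Next the cell is washed, chilled and coated with antibody. Once it warms up on gelatin, it starts making its own adhesions while shedding or internalising the coat, probably over hours to days. Does that loss matter? I doubt it, because the antibody only needs to help with initial attachment for an advantage to remain at 48 hours. The isotype group shares the same handling and carrier, so collagen binding is the likeliest explanation for the doubling. By three weeks, I am looking at largely uncoated cells that have had time to recover, as they would in a repair.

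I also notice that both groups received protein G, so any shared cost of coating would be hidden. That cost evidently does not prevent matrix deposition, although claiming unchanged growth or differentiation would require uncoated cells.

I would conclude that these cells are suitable for further cartilage repair studies. Targeting doubles their early retention in explant defects, and they remain able to make proteoglycan-rich matrix, with no evident penalty relative to the isotype control. Durable, integrated hyaline repair remains to be tested.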